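# Washing only after anti-pVIII staining keeps bead background low across phage titres

When screening untitred scFv-phage supernatants by flow cytometry on extract-coated beads, it is natural to remove free phage before adding anti-pVIII. Yet adding the antibody straight to the mixture and washing only afterwards keeps background low and steady from 10^8 to 10^10 pfu/mL. This holds for hyperphage lacking scFv on 300 nm magnetic beads coupled to atherosclerotic rabbit aorta extract.

With a spin before the antibody and no washes, background and variability rise between 10^9 and 10^10 pfu/mL. Spinning and washing both before and after the antibody also leaves high background at 10^10 pfu/mL, though this is less certain.

The extra background comes from the phage particles themselves and needs no scFv, so a high-producing clone can look like a binder. Why skipping the early spin and wash helps isn't established. Free phage may absorb excess antibody and carry it away, or the early spin may trap phage among clumped beads.

Use this workflow, and start from it in similar systems:

1. Incubate 40 µL of beads (about 200 ng of protein) with 100 µL of supernatant overnight at 4°C. Include control phage lacking scFv at 10^8, 10^9 and 10^10 pfu/mL.
2. Without spinning or washing, add mouse anti-pVIII at 1 µg/mL and incubate for one hour at room temperature.
3. Spin at 8,000 × g for 10 minutes and wash once in PBS.
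4. Stain with Alexa 488 anti-mouse antibody at 3.75 µg/mL and record 10,000 events.
5. Compare each clone's geometric mean fluorescence with the averaged control-phage signal. Twice that signal is a workable cutoff.
6. Titre and sequence the hits, then test them on tissue sections.

Treat the result as a prescreen. It finds real binders, but on atheroma expect only somewhat over half of the hits to stain sections, and some negative clones to stain faintly.

Don't assume background stays flat with other beads, extracts or antibody concentrations, or outside this titre range. An advantage over magnetic separation or washes containing detergent or blocker isn't established. Neither is the effect on sensitivity, especially for weak binders or scarce antigens. Washing first remains reasonable when clones and controls share the same low titre.

Run a known binder alongside the control series. If its ratio to the control falls at high titre, first try titrating the antibody. For untitred supernatants, add anti-pVIII with the free phage still in the well, and wash only afterwards.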